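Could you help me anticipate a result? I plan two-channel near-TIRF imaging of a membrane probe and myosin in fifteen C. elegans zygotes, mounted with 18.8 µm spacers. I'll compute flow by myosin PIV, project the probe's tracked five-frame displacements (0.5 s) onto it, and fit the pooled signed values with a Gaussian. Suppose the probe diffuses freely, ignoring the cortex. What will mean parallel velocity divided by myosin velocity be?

Let's put the two motions side by side. Cortical flow is roughly 0.1 µm/s, so myosin travels about 0.05 µm in our half second. A probe with a rough diffusion coefficient of 0.1–1 µm²/s spreads about 0.3–1 µm along any axis in that time. Diffusion dominates each displacement, but it is equally likely to point with or against the flow. Because we keep the sign, it widens the Gaussian without moving its centre.

Could our procedure move that centre? We would need a directional bias of about 5 nm per displacement to get a ratio of 0.1, and about 50 nm to mimic full coupling. Localization error, blur and losing fast particles are essentially symmetric about the flow axis. The flow vectors come from a separate channel, so the probe's random steps don't choose their own reference direction. Flow-guided linking or tracking myosin bleed-through could break that independence, but ordinary linking and adequate spectral separation avoid both. Shared embryo or stage movement would have to reach about 0.6 µm per minute along the flow to contribute 0.1, which is unlikely to be consistent across fifteen embryos held by spacers, and would be visible in the movies.

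Then we ask whether we have enough displacements to see the centre. Each has noise roughly 6–20 times the myosin displacement. With 10,000 independent displacements, the ratio's standard error is roughly 0.06–0.2, and overlapping windows count for less than their nominal number. That limits precision without creating drift. We should divide by the mean myosin speed, since dividing individual steps by near-zero local speeds would inflate the noise.

So we expect a ratio of about zero, with a broad Gaussian centred on zero parallel velocity, much like the perpendicular component. A small positive or negative value within sampling error would fit free diffusion, whereas a probe carried fully by the cortex would give about one.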